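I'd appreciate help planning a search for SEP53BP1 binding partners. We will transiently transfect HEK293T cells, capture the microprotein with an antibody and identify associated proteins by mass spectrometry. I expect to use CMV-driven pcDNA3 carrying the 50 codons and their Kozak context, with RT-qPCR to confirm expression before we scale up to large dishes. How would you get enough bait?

Change the insert first. Your proposed plasmid will pass the RT-qPCR check while giving no detectable bait. In these cells, good plasmid expression of SEP53BP1 depends on native sequence upstream of the ORF, for reasons still to be worked out.

1. **Restore the leader.** Have the full V3 leader, around 400 nucleotides, synthesized together with the ORF, preserving their natural junction. This is the decision that matters most. Successive cuts from the 5′ end give successively less protein, and an unrelated leader matched for length and GC content brings no gain.

2. **Turn both upstream AUGs into GCG.** The leader helps even with them present, but its benefit doesn't require upstream translation and you get more protein without them. Retain the SEP53BP1 start codon and its context.

3. **Prepare the controls.** You need empty pcDNA3, your original minimal design, and the new construct with the microprotein's start codon mutated. Keep all inserts identical at the 3′ end, because extensions there can change expression and the apparent benefit of a leader.

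4. **Run a small transfection.** Measure RNA, using DNase treatment and a control without reverse transcriptase, and blot for protein under conditions suited to small peptides. Expect transcript from both the minimal and leader constructs, but a clear band only from the latter. That band should be missing from the start-codon mutant.

5. **Size the preparation from that blot.** Don't substitute a quick cell-free test, since HEK293T extracts favor shortened leaders and would point you to the wrong plasmid. Transfecting synthetic mRNA would also understate the full leader's advantage.

Use the full AUG-free V3 leader construct for the large dishes, and carry empty-vector cells through the same capture as your background sample.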